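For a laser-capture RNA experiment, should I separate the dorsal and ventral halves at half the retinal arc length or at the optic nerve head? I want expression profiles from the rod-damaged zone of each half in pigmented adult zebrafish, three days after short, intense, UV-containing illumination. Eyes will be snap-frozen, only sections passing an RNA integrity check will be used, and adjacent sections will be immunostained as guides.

Degraded RNA is the standard worry with laser capture, but your integrity check covers it.

What matters more is that one option lets a visible structure decide which tube the tissue enters. Unless that structure is central, some material from one half is pooled with the other, and pooling can't be undone in analysis.

Because the zebrafish nerve emerges ventrally, much of the damaged rod band is above the nerve while still in the ventral half. Cutting there would fill your “dorsal” tube with injured ventral tissue, and you would attribute its transcripts to the wrong region.

Use half the arc length. On each guide section, trace from margin to margin and mark the midpoint. Outline the rod lesion where rhodopsin is at least 50% below matching unlesioned retina, and map any cone lesions separately, since their borders can differ. Transfer the marks to the capture section and collect on each side of the midpoint, allowing extra sections for the shorter dorsal portion.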